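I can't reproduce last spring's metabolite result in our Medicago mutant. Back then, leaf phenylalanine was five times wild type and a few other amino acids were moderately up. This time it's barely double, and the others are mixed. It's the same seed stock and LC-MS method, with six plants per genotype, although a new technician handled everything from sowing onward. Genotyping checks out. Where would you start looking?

I'd start with growth and harvest conditions, since amino acid pools shift strongly with nitrogen supply, light, leaf age and time of day. Go through both protocols with the technician, especially fertiliser, nodulation and harvest time. Next, check sample handling, because wounding or thawing can raise amino acids and blur the difference.

Compare absolute concentrations for each plant. Higher wild type values suggest stress or handling, while lower mutant values suggest a conditional phenotype. One or two extreme plants could also have inflated last spring's ratio.

If you have frozen spring tissue, extract it alongside the new samples. Recovering fivefold points to growth or harvest, whereas twofold points to extraction, calibration or storage. Otherwise, regrow ten plants per genotype under spring conditions, randomised, and snap-freeze matched leaves within the same hour.

If that doesn't explain it and the mutation affects the shikimate pathway, compare your usual extraction with one at pH 10, since accumulated arogenate can turn into phenylalanine in unbuffered extracts.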